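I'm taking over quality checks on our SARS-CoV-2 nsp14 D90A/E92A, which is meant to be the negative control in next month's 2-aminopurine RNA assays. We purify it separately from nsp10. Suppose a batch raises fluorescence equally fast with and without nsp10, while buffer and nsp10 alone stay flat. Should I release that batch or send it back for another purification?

My first thought is contaminating RNase. When would that be too hasty? It would be if the rise appeared only after combining the two proteins. That slow, partner-dependent signal does turn up on this reporter with at least one D90A/E92A stock, though labs' results conflict and others find nothing with gels or FRET. Faced with that pattern, I'd consider residual catalysis and test newly made protein for wild-type carryover before believing it.

Here, though, leaving out nsp10 makes no difference. The nsp14 exonuclease relies heavily on nsp10, so activity from either the mutant or stray wild type should drop sharply without it. An ordinary RNase would carry on just the same. The flat buffer and nsp10 traces also place the source in the mutant tube, so the usual diagnosis fits.

I'll hold the batch back and repurify it with clean columns and RNase-free buffers. The cleaned protein will go through the same routine check, alone and with nsp10, and I'll release it when both traces follow the blank.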